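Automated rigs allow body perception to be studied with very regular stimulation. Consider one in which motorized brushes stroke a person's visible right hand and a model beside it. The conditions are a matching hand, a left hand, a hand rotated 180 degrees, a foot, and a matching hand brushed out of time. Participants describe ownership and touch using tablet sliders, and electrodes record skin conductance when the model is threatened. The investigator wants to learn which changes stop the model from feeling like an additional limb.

Averaging all the sliders assumes that every control lowers every sensation. The left hand can break that assumption: people own it less, yet may feel the brushes on both hands about as strongly as before. An overall score can detect the other controls while roughly halving the chance of detecting this one. Proceed as follows.

1. Keep four separate scores, covering ownership of the model, owning two hands, duplicated touch and disownership of the real hand. Include a side-neutral statement such as "The model felt like my hand," because people may reject "two right hands" merely for its wording.

2. Write down a prediction for each score under each control. For the left hand, predict reduced ownership with little change in touch.

3. Size the sample for the subtlest contrast, usually the left hand. Expect a moderate effect on ownership ratings, requiring about two dozen people for 80% power. Skin conductance needs roughly fifty. Refine both figures by piloting.

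4. Make ownership the primary laterality outcome. Calculate each person's matching-minus-left difference D, then t = mean(D)/(SD(D)/√n), with n − 1 degrees of freedom. Report dz = t/√n. Touch is secondary, and high ratings there show neither ownership nor a failed control.

5. To claim that the sensations dissociate, subtract each person's touch difference from their ownership difference and test the result against zero. To call touch unchanged, run an equivalence test with preset bounds.

6. Compare threat responses across conditions as an independent check of ownership. Compare ratings of simultaneous and alternating touch, and confirm that the real hand still feels owned.

Evidence for preserved touch is slender, and a small laterality effect remains possible, so report its confidence interval. These predictions do not extend to rigs that conceal the real hand.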